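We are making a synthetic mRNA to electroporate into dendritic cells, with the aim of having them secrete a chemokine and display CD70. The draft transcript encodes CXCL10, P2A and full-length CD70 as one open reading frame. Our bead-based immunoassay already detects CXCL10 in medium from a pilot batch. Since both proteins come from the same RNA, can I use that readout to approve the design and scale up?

Approving it on that readout could leave you with cells that secrete plenty of CXCL10 and display almost no CD70. CD70 is a type II membrane protein, and such proteins can fail to reach the surface when they follow a secreted partner across a 2A junction. One unproven explanation is that the first signal peptide engages the translocon and disrupts insertion of the second protein. Delivering RNA leaves that shared translation unchanged.

Make CD70, P2A, CXCL10 your preferred design. Keep the native CD70 signal anchor, give it no extra leader, and remove its stop codon. CXCL10 keeps its signal peptide and ends the frame. Accept the short extracellular tail on CD70 for now, because getting the protein displayed comes first.

The precedent is narrow, involving 4-1BBL, IL-12 and T2A, so test your pair directly. Electroporate each order and a mixture of the two single-gene RNAs at equal total RNA mass. While expression is high, stain intact cells for CD70 and assay the medium. Advance only a design that supplies both proteins, then check its activity with T cells.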